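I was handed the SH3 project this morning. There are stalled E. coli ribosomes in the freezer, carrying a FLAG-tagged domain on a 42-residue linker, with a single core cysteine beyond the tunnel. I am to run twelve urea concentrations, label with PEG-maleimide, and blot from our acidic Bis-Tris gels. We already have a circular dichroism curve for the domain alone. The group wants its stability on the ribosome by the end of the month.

My instinct is to draw one box and copy it across the blot, since everything ends up in SDS. But these gels keep the tRNA attached, and peptidyl-tRNA can run low after sitting in intermediate urea. I could lose signal, or convince myself that I was seeing a clipped chain or a folding transition.

So my first gel gets no PEG. I'll split each incubated sample and give one half RNase A. If the untreated bands sag while the digests lie level at the free-chain position, the tRNA is responsible. Uneven digests would send me looking for incomplete digestion, proteases or a warped gel. The effect is known from just one protein system, with no settled mechanism, so I need my own map.

Then I'll equilibrate for at least two hours at 10 °C, label for ten minutes at 2 mM, and quench with excess DTT. I'll box each lane separately and take labelled over total signal, avoiding saturation. My two-state fit will stop below about 3 M because ribosomes dissociate. I'll borrow the slope m from the circular dichroism fit, state that assumption, and report m times the midpoint.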